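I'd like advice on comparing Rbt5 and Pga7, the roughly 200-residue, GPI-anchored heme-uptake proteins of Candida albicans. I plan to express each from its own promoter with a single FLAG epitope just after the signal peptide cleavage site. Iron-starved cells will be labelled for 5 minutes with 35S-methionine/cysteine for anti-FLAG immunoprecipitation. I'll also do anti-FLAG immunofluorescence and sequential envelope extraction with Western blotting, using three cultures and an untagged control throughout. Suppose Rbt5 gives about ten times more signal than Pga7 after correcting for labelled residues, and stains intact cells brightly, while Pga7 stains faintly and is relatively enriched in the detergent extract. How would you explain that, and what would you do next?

Translating 200 residues takes roughly a minute or less, whereas wall incorporation and turnover generally take longer. A five-minute pulse therefore mainly reports synthesis. For degradation to create a tenfold gap, Pga7 would need a half-life of roughly 20 seconds, which is unlikely. Saturating the antibody would tend to compress the difference.

The tag could disturb folding or targeting, but it adds only eight residues, preserves the signal peptide and lies far from the GPI attachment signal. Both proteins carry it in the same position, so a selective tenfold artefact is unlikely.

Faint staining alone cannot establish location. Tenfold lower production could explain it, as could poor penetration of a roughly 10 nm antibody through a wall over 100 nm thick. Detergent enrichment is separate evidence, because it compares each protein's own distribution.

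The likeliest explanation is that Rbt5 is made about ten times faster and is exposed on the wall, while Pga7 is scarcer and lies deeper, with more in the membrane or not covalently attached to the wall. This fits, without proving, a heme relay from Rbt5 to Pga7. Next, confirm that each tagged allele rescues its deletion on hemoglobin iron, stain after partial wall digestion to distinguish buried surface Pga7 from intracellular precursor, and test heme transfer between purified proteins.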